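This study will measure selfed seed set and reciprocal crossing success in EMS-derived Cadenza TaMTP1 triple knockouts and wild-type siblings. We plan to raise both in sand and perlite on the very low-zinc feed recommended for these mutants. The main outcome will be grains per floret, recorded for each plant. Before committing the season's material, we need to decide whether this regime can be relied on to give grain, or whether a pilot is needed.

The regime can be relied on for this material. In unsupplemented compost, excess zinc makes these knockouts sterile as both pollen and seed parents, and soil with half the zinc still gives no selfed grain. The complete regime returns selfed seed set to wild-type levels and permits crosses in either direction, so no pilot is required.

That assurance covers the whole procedure. It alters the substrate and other nutrients as well as zinc, and it is unsettled whether cutting zinc alone in another medium would succeed. We will therefore make no substitutions.

After early genotyping, roots will be washed clean and plants moved to equal volumes of sand and perlite. They will be fed three times per week until mature with 0.005 µM ZnSO₄, 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄, 0.5 mM KH₂PO₄, 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂, 0.1 µM Na₂MoO₄ and 2.5 mM MES, adjusted to pH 5.8.

We will proceed at full scale, treating plants as replicates and analyzing selfing and each cross direction separately.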